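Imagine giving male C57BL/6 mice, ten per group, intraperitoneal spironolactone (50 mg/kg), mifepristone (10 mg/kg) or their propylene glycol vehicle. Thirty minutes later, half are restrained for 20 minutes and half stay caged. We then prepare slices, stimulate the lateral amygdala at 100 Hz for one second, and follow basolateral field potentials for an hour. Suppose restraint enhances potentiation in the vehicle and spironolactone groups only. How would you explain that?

Let's follow the signal from the animal to the slice. Restraint raises corticosterone within minutes, and it enters the brain and meets two receptors. Mineralocorticoid receptors have high affinity and are substantially occupied at rest, while glucocorticoid receptors are recruited as levels climb. Spironolactone and its active metabolites block the first, and mifepristone blocks the second. Thirty minutes is a reasonable lead time for both. When we cut slices, hormone and drugs begin washing out, but changes already started in signalling, transcription and receptor trafficking can persist. Our tetanus reads that history.

Could the injection supply the effect? Handling and propylene glycol can provoke a corticosterone rise and might shift baseline potentiation. But our caged mice receive the same injection at the same time, and restraint still enhances potentiation in the vehicle group. Injection stress has therefore neither used up the response nor explained the difference, although it may influence its size.

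Could mifepristone simply prevent potentiation? We can check this in the caged mifepristone group, which should potentiate like the caged vehicle group, with comparable baseline responses. The drug also blocks progesterone receptors, but in males responding to acute restraint, glucocorticoid blockade is much the likelier action. It may raise corticosterone by weakening feedback, but that would leave mineralocorticoid receptors well stimulated, and the enhancement still disappears.

So we would conclude that acute restraint facilitates potentiation in the lateral to basolateral amygdala pathway through corticosterone acting on glucocorticoid receptors, with no evident requirement for mineralocorticoid receptors at this spironolactone dose. This assumes the restraint effect is actually smaller with mifepristone than with vehicle. Because we dosed systemically, we have not located the relevant receptors; infusing a selective glucocorticoid antagonist into the amygdala before restraint would test whether they are local.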